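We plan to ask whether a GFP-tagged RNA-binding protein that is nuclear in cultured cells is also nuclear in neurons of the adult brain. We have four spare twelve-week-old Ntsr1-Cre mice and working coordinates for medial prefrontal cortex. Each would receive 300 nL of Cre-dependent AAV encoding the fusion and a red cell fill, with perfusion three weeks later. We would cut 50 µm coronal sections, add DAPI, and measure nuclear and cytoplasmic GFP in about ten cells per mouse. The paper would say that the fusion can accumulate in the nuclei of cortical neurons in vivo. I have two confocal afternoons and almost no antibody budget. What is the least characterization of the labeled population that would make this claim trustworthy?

My first thought is a NeuN stain, but I should check what it would add to a claim that needs only cortical neurons with nuclear fusion protein.

The virus could spread beyond prefrontal cortex, or express weakly in cells lacking Cre. Ntsr1-Cre is associated with layer 6 corticothalamic neurons, and I wouldn't assume that pattern holds perfectly at these coordinates. But the sentence names no layer or projection, so any cortical neuron counts, and DAPI will show whether a cell lies in cortex. Sparse labeling is possible, though ten cells per mouse is a modest demand.

Could I mistake glia for neurons? That would matter, but the red fill already addresses it. In 50 µm sections, a pyramidal soma with an apical dendrite and spiny branches is convincing, and I can skip ambiguous cells.

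Next I wonder whether green over the nucleus really means accumulation. Confocal planes through the middle of the DAPI signal largely exclude overlying cytoplasm. Cleaved GFP could diffuse into the nucleus, but would spread fairly evenly and so wouldn't explain strong enrichment. Overexpression might alter the distribution, yet the claim is only that the fusion can accumulate there, which says nothing about the endogenous protein.

I would therefore go ahead without antibodies or tracing. The characterization is one low-magnification red and DAPI image per mouse to place the cells in cortex, plus the neuronal morphology visible in the stacks you already need. My one precaution is to choose cells in the red channel before viewing GFP, so that bright nuclei don't select themselves. Report the nuclear-to-cytoplasmic ratios by mouse and call the cells morphologically identified cortical neurons.

I expect nuclear enrichment, with moderate confidence given the culture result, and I am very confident that this characterization would support your sentence.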